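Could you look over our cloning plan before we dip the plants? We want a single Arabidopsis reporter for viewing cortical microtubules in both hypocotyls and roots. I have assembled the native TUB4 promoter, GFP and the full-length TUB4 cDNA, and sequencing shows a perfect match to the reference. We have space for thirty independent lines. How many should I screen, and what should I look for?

Make one change before dipping: mutate Thr166 to alanine, counting from TUB4's own start methionine. Your present fusion should label hypocotyl microtubules, but expect it to remain cytosolic in roots, even if you screen all thirty lines. The T166A version incorporates well in roots. Keep your promoter and N-terminal GFP, since driving GFP-TUB4 from 35S impairs growth and survival.

About ten independent T166A lines should be enough. Transform your existing plasmid too, as a comparison. Choose lines by looking directly at the root cells of interest, because a good hypocotyl tells you little about the root.

Look for sharp filaments against dim cytosol. Count those crossing a line drawn over the cell, divide by the line's length, and confirm that the GFP peaks overlap an independent microtubule label.

Then grow your candidates beside untransformed plants and measure root elongation, skewing and cell-file twisting. These lines reportedly grow normally, but the evidence is qualitative. If you later move on to dynamics or tubulin phosphorylation, include a separate marker.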